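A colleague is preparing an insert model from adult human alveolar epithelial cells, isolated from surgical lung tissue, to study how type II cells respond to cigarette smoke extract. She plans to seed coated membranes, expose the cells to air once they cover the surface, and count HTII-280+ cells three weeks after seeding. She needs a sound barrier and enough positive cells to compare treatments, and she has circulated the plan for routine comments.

Lifting at confluence is the customary choice, but a closed sheet does not show that its type II population is complete. In fetal human alveolar cultures, HTII-280+ cells accumulate after closure and grow more numerous submerged than air-exposed, so an early lift probably costs some. Those cultures are best given 7–14 days submerged, followed by 7–14 days in air.

That advantage is established for one commercial source at about 20 weeks of gestation, in a medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. Adult cells may behave differently, so she should test the timing before committing her tissue.

Using one lot, she should lift at least three inserts at confluence and at least three on day 14. On day 21, she should count HTII-280+ cells per area and per total nuclei. Almost none in both groups says nothing about timing and calls for examining the cells, medium and staining. If the late group has clearly more, she should adopt the delay. If the early group matches or beats it, with enough type II cells and an adequate barrier, she should keep her plan.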